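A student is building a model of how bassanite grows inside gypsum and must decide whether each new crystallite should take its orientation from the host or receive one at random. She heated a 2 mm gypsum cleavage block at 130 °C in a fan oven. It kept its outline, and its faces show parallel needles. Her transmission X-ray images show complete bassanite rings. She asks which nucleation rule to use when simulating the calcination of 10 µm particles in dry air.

**1. The usual approach takes the rule from the block's diffraction pattern, but that may describe a different process. Why?**

Water released deep in a millimetre-sized crystal cannot leave easily, whatever the fan does. It apparently gathers in cavities, dissolves gypsum and deposits randomly oriented bassanite. That interior dominates the X-ray signal, while the parallel needles represent only the surface. A 10 µm particle can shed its water and retain the host's orientation.

**2. What should she measure before choosing?**

Above all, she should grind fresh gypsum before heating it. She can pass it through a 35 µm sieve and heat it uncovered for one hour at 130 °C. Conversion is percentage mass loss divided by 15.7, with losses nearing 20.9% signalling soluble anhydrite. The product belongs under dry nitrogen.

She should then disperse it in absolute ethanol onto carbon-coated TEM grids and promptly record electron diffraction at several positions on several grains, staying below roughly 3,000 electrons/Å². Fading of weak h0l spots with odd l warns of insoluble anhydrite, and new rings need indexing because they may be CaO.

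For comparison, she should rotate the block through 360° in 5° steps before an area detector and calculate pole figures. Another block, given 30 minutes at 100 °C, can be checked in transmitted light for cavities and disordered fibres.

**3. What would justify inherited orientation in the model?**

Single-crystal spots from porous grains that each began as one crystal would support it. The expected rule maps gypsum's chain direction, [100] in C2/c, onto bassanite's c-axis, although confirming this for oven heating requires indexing the parent too. Each pattern samples only a few hundred nanometres, and the size at which inheritance fails is unknown. Extending the model to coarse particles therefore needs a thickness series measured by one technique.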